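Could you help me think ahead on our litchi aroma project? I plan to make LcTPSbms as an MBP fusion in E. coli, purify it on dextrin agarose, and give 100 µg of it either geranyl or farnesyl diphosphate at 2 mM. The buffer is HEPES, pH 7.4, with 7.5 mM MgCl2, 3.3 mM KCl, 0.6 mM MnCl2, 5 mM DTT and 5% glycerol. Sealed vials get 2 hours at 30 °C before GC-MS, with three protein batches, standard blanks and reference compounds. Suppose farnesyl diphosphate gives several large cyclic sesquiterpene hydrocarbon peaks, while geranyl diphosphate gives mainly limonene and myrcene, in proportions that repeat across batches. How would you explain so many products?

I would start with how terpene synthases work. The metal ions help remove diphosphate, leaving a carbocation that can cyclize, undergo hydride shifts and lose a proton at several positions. If the active site allows more than one folding or exit route, a single protein gives a mixture. The shorter geranyl substrate can react in the same pocket, giving myrcene by direct deprotonation and limonene by isomerization and ring closure.

Could something else be making these peaks? Allylic diphosphates do break down in buffer containing magnesium and especially manganese. However, that mainly gives alcohols such as linalool and nerolidol, with minor hydrocarbons. To explain your pattern, it would have to produce abundant cyclic sesquiterpenes and favor limonene and myrcene over alcohols, which is implausible in two hours at pH 7.4 and 30 °C. Your blanks should show how small it is.

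I also wonder about the tag and bacterial carryover. MBP has no cyclase activity, and ordinary E. coli expression strains lack terpene cyclases. Contaminating phosphatases could release geraniol or farnesol, but would not build these rings.

So I would read LcTPSbms as a multiproduct terpene synthase that accepts both substrates, with the repeatable proportions reflecting how its carbocation intermediates partition among competing routes. That is common in plant enzymes. The ratios apply to your assay conditions, and which products it contributes to litchi aroma will depend on its location and substrate supply, with farnesyl diphosphate mainly available in the cytosol and geranyl diphosphate in plastids.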